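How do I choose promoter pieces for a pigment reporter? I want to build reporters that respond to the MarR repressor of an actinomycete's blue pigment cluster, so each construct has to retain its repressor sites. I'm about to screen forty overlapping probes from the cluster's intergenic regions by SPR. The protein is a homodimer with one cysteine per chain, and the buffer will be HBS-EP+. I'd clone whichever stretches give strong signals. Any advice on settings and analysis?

Your protein has a cysteine, and your buffer has no reductant. In this family, an oxidized repressor can give strong signals on all the tiles of a promoter, obscuring the sites it recognizes when reduced. You could then clone pieces with no operator, or conclude that any piece will do. It isn't known whether your repressor behaves that way, but the precaution is cheap.

1. Make up HBS-EP+ with fresh 1 mM DTT before the first screen. Use it in the instrument and for every protein dilution, even if you purify with TCEP. This matters more than any of the settings below.

2. Test each captured probe with 10, 100 and 1,000 nM protein. Flow at 50 µL/min, giving one minute to bind and one to dissociate. Real sites can have KDs of a few hundred nanomolar, so the lower concentrations alone might miss them.

3. Take a late response and subtract the reference. Convert it with %Rmax = 100 × response/Rmax, where Rmax for one bound dimer is captured DNA response × (dimer mass/probe mass) × 0.78.

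4. Plot the values along each intergenic region. You are looking for single probes or short runs of neighbors that stand well above the others.

5. If all forty respond, hold off on cloning and on calling the protein nonspecific. Run the tiles from one batch of protein both with and without DTT. Discrete sites with DTT mean that you should map in that buffer. Continued binding everywhere calls for trying more dilute protein, salt or competitor DNA, and looking for aggregates. No binding with DTT calls for more protein, and for considering that this repressor may need oxidation to bind.

6. Once you have discrete positives, align them to identify the common site. Design each reporter fragment to include the promoter and every mapped site intact, with some flanking DNA on either side.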